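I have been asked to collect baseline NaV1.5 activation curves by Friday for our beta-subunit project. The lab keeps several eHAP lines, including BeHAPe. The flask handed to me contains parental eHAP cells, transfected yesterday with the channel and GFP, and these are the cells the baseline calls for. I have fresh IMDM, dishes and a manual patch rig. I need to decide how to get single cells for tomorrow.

Do these need special handling? BeHAPe cells would, because fresh medium and pipetting shear make them bleb and resist sealing. For those I would lift with Versene a day ahead, use conditioned medium and a 10 µm mesh, and allow about 30 minutes in bath solution.

But my flask is parental eHAP, which does not show that blebbing. I have no reason to spend over a week conditioning medium. I will detach the cells, resuspend them in fresh IMDM, triturate and plate sparsely as usual, then patch isolated green cells tomorrow.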